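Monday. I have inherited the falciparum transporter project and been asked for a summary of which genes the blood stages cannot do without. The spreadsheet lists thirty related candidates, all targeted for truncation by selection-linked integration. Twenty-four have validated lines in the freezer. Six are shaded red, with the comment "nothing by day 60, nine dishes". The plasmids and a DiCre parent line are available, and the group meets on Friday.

What do the red rows actually tell me? Nobody saw a parasite lose one of these genes and die. I only know that selection produced nothing, and a bad construct or awkward locus would do that nine times as readily as once.

How many red rows would I get if all thirty were dispensable? A working failure rate is around one in six, which makes five. I have six. That rate is shaky and may not carry over to transporters, so I should work out our own from past targets known to be dispensable.

Calling it f, and taking p as the fraction truly essential, I get P(essential | failure) = p/[p + (1 − p)f], if essential genes never yield lines. With heavy redundancy, say p = 0.05, that is about one chance in four. With p = 0.4 it is four in five. I don't know p, so even "likely essential" claims too much. All six become "Undetermined (no integrants recovered)" today.

Tomorrow I'll search for verified knockouts, which could save months. Transposon predictions go in a side column because they can flag dispensable genes. Knockdown defects go beside them, as they may not hold up on excision.

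For the rest I'll propose flanking a region needed for transport with loxP sites in the DiCre parent. I need PCR proof of excision, loss of protein wherever we can see it, and about four cycles of growth alongside mock-treated cultures.

I'll write "Essential" only where confirmed inactivation stops proliferation, ideally in separate clones. Knocksideways won't suit any that enter the secretory pathway. Lines that keep multiplying get "Dispensable in vitro", with a note saying disruption or excision. Growth needs its own column, including for the frozen twenty-four, since some may be slow.

Friday's slide will say twenty-four dispensable, six undetermined and none yet shown essential. Untested genes stay out of the essential tally. I'll add that this covers asexual culture in our medium, leaving other stages and double mutants open.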